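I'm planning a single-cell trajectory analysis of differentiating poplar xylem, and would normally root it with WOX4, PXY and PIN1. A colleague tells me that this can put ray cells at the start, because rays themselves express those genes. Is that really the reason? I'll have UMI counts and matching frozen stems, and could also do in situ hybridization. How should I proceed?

That explanation is possible but unproven. The cluster might instead contain true cambial cells, such as ray initials. Even the swap is not seen consistently from lab to lab, so test for it in your sample. If your colleague is right, in situ probes for the same genes could mislead too, so I would use other evidence.

Start with your counts, as this step decides whether you risk reversing the ray lineage. Rank the clusters for photosynthesis, meristem-initiation and ANT expression. Should your intended root stand out only for photosynthesis, call it putative ray and don't use it. Should it be high for meristem genes and low for photosynthesis, it is still a candidate, even lacking ANT. In other cases, subcluster it and postpone direction until you have references with cambium among them.

Next, try matching clusters to dissected cells, which is practical although not shown to be more accurate than markers.

1. Prepare 16-micrometer cryosections, dehydrated in 99.5% ethanol. Use transverse sections to laser-capture fibers, and tangential sections for pitted vessels and central rays. Limit each slide to one type and 30 minutes.
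2. Sequence amplified mRNA from triplicates of each type, about 1.6 square millimeters apiece. Rays take around six times as long to collect.
3. Obtain the Pearson correlation of every cell's UMI counts with every reference's mean TPM.
4. Tally genes enriched in both a cluster (versus all remaining cells) and a reference (versus both others), using adjusted P below 0.05, a minimum twofold change and reference mean TPM above 4. Assign identity where tally and correlation coincide.
5. Confirm that rays show photosynthesis genes, vessels the most abundant expansin, and fibers secondary-wall genes, particularly monolignol genes, which rays also express moderately.

Finally, look for distinct ray and fusiform origins where meristem-initiation genes are highest, with cellulose and hemicellulose genes increasing toward fibers and vessels. Take that as your working direction and compare it with serial-section expression.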